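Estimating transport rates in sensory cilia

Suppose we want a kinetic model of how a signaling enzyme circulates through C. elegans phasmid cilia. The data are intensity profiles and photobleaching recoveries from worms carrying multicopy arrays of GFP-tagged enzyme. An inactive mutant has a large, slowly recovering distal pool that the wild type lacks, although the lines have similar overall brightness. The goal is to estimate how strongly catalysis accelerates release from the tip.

Such recordings arise from the movement of an entire fusion protein, so any fitted release rate includes retention caused by GFP. That contribution need not be equal between genotypes. If only the mutant becomes locally concentrated, weak GFP self-association could create a slow pool in the mutant alone. A model would credit the difference to catalysis, and could fit every brightness-matched line well.

The pool must therefore be validated before it is fitted. Replace GFP in both constructs with an unrelated monomeric protein, such as mScarlet, retaining the promoter, linker and attachment site. Establish that the retagged wild type rescues, and examine several lines of all four constructs at comparable expression. Express enrichment as (tip − background)/(shaft − background), using mean intensities.

Fit a mutant retention term only if the excess exceeds line-to-line variation with both tags. A pool seen only with GFP is a likely artifact and should be omitted. Because either tag could mislead, resolve disagreement with a small epitope at the native locus. Neither the frequency nor the cause of such artifacts is well established.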